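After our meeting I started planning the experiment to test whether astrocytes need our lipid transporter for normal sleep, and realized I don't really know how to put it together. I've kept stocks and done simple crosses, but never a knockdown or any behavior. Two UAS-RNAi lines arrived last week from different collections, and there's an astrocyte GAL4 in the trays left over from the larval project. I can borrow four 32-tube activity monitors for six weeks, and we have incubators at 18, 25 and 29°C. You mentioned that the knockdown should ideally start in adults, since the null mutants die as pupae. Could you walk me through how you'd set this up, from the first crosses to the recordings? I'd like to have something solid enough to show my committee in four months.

I'd use tub-GAL80ts, which blocks GAL4 at 18°C and releases it at 29°C. Order it now and allow about six weeks to combine it with your driver, unless someone has the combination. Meanwhile, check that the RNAis target different regions.

Check the driver too, since in adults it may also label other glia that affect sleep, and both RNAis would share that problem. Cross it to UAS-histone-RFP and stain brains and nerve cords for Repo at your recording age and temperature. Identifying subtypes by position, count labeled astrocytes and other cells. If many others are labeled, switch drivers or name them in your conclusion.

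Cross driver/GAL80ts virgins to each RNAi and to each collection's matched control stock. Also cross each RNAi to your driver's background strain, since sleep is sensitive to background. Raise all six genotypes at 18°C, allowing three weeks.

Load about 20 males per genotype, three to five days old, into tubes of 5% sucrose and 2% agar, mixing genotypes across monitors. On a 12:12 light cycle, allow a day to settle, then record three days at 18°C and seven at 29°C. Score sleep as five or more inactive minutes, excluding dead flies. Heat itself alters sleep, so each knockdown's change must differ from both its controls.

Borrow the monitors from about week ten, and stagger crosses for three independent runs. Agreement between both RNAis, plus evidence of knockdown by staining or qPCR (easiest with a ubiquitous driver), would make a solid committee result.

Also try the plain driver with each RNAi now. Healthy adults would give you a fallback, though one that can't exclude developmental effects.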